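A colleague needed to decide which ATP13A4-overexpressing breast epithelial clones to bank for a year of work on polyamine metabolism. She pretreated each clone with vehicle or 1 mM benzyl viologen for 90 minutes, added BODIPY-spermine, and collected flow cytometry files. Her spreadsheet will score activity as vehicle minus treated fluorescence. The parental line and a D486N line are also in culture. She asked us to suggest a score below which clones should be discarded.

Our review advised against discarding anything on that score. Benzyl viologen lowers native uptake in some cancer cells, but it can leave uptake in ATP13A4-overexpressing breast epithelial cells unchanged. A clone taking up tens of times more spermine than its parent could therefore score near zero, and the ranking would largely reflect noise. She should repeat the assay with the competing substrate methylglyoxal bis(guanylhydrazone), or MGBG, as follows.

1. Plate every clone alongside parental cells and the catalytically dead D486N line, with vehicle and blocker wells for each.
2. Use heat-inactivated serum to limit polyamine oxidation. Leave out aminoguanidine as a precaution, because it also inhibits nitric oxide synthase, which supports endosomal uptake.
3. Pretreat with 10 µM MGBG or vehicle for 30 minutes.
4. Add 1 µM BODIPY-spermine for two hours, wash, measure mean fluorescence, and subtract background.
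5. Check viability and keep exposures short, because overexpressers are sensitized to MGBG. Excess unlabeled spermine is a risky replacement, since even low micromolar amounts can kill many of these cells within a day.
6. Calculate activity as clone vehicle minus mutant vehicle. Calculate the fraction blocked as 1 − (clone treated − mutant treated)/(clone vehicle − mutant vehicle).

She should bank healthy clones whose signal reproducibly exceeds that of the mutant. MGBG should dim those clones while barely affecting parental and mutant cells. Blockade need not be complete, and she can titrate within tolerated doses if she needs more. If a clone far outshines the mutant but ignores a drug, she should trust the genetic comparison.

MGBG is not specific to ATP13A4 and also inhibits S-adenosylmethionine decarboxylase, which matters for her later metabolic work. Its use in overexpressers rests on one cell background, without tests on purified protein, so she should include both drugs in her first repeat.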